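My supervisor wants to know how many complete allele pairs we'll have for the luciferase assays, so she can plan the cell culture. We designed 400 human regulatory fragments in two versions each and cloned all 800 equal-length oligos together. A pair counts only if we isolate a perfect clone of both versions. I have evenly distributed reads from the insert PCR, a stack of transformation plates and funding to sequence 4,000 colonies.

The pair count depends on what survived cloning, which PCR reads can't show. If only half the designs turn up, independent losses would leave a quarter of the pairs, and extra picks would rescue few. Such losses are hard to predict, so I'll sequence plasmids scraped from many times 4,000 colonies, reserving other plates for picking.

Each allele's recovery chance is 1 − (1 − u·p·q)^4000, where p is its scraped frequency, zero if unseen, and pilot clones give the usable fraction u and error-free fraction q. Multiplying partners' chances and summing over pairs gives her approximate count. Depleted partners will need remaking.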